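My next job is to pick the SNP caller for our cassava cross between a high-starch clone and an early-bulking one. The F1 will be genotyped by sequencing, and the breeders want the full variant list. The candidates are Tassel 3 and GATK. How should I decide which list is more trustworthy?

Segregating markers alone would mislead me. Even at genotype quality 99, Tassel 3 can give some thirtyfold more false SNPs than GATK at 20, and the surplus is at apparently monomorphic sites.

I'll remove fixed non-reference sites, group the rest into parental cross types by heterozygosity and allele frequency, and count Mendelian errors in each, with both callers tuned to equal numbers of segregating calls. Below 20% heterozygosity, every minor-allele call counts as wrong. Though this yardstick is untested against independent genotypes, I'll drop those sites if my chosen caller has several times more.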